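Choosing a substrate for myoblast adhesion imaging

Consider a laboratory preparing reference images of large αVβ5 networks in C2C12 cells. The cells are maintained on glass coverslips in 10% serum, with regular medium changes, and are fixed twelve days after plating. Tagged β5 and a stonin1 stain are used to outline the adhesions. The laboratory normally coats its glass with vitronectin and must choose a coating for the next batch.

Keep the vitronectin, coating the glass at 5 µg/mL. This substrate falls short when large networks are needed within one to three days, and fibrillar collagen I is then the better choice. Here the cells remain in place for twelve days, beyond the roughly ten that networks require on vitronectin, so a faster coating is unnecessary.

Because that timing is approximate, inspect one coverslip near day ten. Fix the rest as scheduled and outline the interconnected regions containing β5 and stonin1, which captures the networks whether or not they carry clathrin.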